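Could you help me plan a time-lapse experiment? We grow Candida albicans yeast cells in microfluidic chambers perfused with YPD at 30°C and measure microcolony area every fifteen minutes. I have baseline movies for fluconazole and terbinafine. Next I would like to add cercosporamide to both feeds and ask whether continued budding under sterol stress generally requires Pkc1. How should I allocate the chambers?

Give the terbinafine chambers staurosporine instead. Cercosporamide suits your fluconazole arm, but with terbinafine it can fail to sensitize cells and has been described as protecting hypersensitive mutants. Your movies could then suggest that only fluconazole tolerance needs Pkc1, when the difference actually comes from the compound pairing.

Spend the first run titrating each inhibitor alone. For staurosporine, span roughly 5 to 1,000 ng/mL by doubling, and choose the highest level that maintains about 90% of growth.

For each antifungal, assign chambers to vehicle, inhibitor, drug and both, covering mild and strong drug inhibition. Divide each expansion rate by that of the corresponding antifungal-free chamber. A lower ratio with inhibitor indicates sensitization.

Reserve chambers to check each pairing, even though both drugs target ergosterol synthesis. Support for this advice is limited, and perfusion may change effective doses. Faster growth in the combination than in drug alone, especially rescue of a hypersensitive strain, means you should change inhibitors. Enhancement of micafungin verifies activity only. Finally, follow any staurosporine effect with genetics, given its many kinase targets.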